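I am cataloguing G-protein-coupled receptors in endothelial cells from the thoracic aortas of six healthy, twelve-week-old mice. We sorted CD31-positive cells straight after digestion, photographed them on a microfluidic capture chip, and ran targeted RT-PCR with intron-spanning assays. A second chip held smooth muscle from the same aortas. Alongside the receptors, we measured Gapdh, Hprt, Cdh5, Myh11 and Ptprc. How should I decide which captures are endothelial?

The decision that matters most is how you treat Myh11. After preamplification, every aortic endothelial cell may show a little, so a Myh11-negative requirement could empty your dataset.

1. Retain photographed singlets expressing Gapdh and Hprt, and drop any with Ptprc.
2. Plot Myh11 Ct for the Cdh5-positive candidates and the second chip together. Faint signal across nearly all candidates calls for a threshold. A few at muscle strength are probably contaminants or doublets, so you still need a filter.
3. Try cutoff = (candidate median Ct + muscle median Ct)/2, provided this falls in a clear gap. Keep candidates above that Ct or without Myh11, and label overlapping cells ambiguous.
4. Check that retained cells generally express Gpr116 and Eltd1, with little or no Lgr6 and Mrgprf. Strong expression of both pairs suggests a doublet.
5. Count the losses from each rule, move the cutoff by one or two cycles, and question any receptor that follows residual Myh11.

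This background rests on limited evidence and its source is unsettled, so let your own plot decide whether to relax the filter.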